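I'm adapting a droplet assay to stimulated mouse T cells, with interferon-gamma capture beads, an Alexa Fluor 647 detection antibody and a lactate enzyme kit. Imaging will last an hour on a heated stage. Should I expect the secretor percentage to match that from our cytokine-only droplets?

Best answer: Possibly, but you're adding an active reaction to a compartment containing both a live cell and a reporter. Such additions can turn a cell against a dye that it otherwise leaves alone.

With a lactate kit present, many mouse B cells extinguish Alexa Fluor 647 throughout their droplets, probably by oxidation. Whether T cells do is an open question. If so, some secretors could be missed, and removing the faded droplets could skew what remains.

Test one stimulated preparation with and without kit, imaging every ten minutes. Measure whole-droplet intensity, as the bead ratio may conceal fading, and calculate the percentage drop from the first frame to the lowest later one. Flag drops exceeding the median plus three standard deviations for occupied, kit-free droplets. Call those cells unmeasurable, and if there are many, use the cytokine-only run for your percentage.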